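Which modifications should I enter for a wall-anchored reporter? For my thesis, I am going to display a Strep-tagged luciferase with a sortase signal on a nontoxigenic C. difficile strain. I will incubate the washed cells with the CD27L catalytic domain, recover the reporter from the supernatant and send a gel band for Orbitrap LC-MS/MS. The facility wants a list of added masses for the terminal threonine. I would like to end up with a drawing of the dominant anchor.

Anchor stems from this kind of digest start at D-Glu, without the L-Ala that a presumed amidase should leave. The dominant one ends in alanine, yet has exactly the mass of an untrimmed tripeptide, so a search hit cannot tell you what to draw.

Give the facility +372.164 Da for the main form, plus +301.127, +358.149 and +673.292 Da for the minor alanine-free, glycine-ending and dimeric forms. Include versions with L-Ala, at 71.037 Da more per stem. The trimming is established for only one overexpressed, tagged protein in one strain, so your reporter needs its own check.

Ask for the raw fragment spectra, and disregard ions that the reporter's residues could explain. In the main form, look for Glu leaving (129.043 Da) while Ala stays, giving y ions at +243.122 Da, and for an 89.05 Da loss. To confirm attachment, look in the alanine-free form for threonine-containing y ions carrying just meso-diaminopimelate (+172.085 Da).

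If both losses appear, draw Glu first and Ala last. Put L-Ala first only if you find losses of 71.037 or 200.080 Da in their place. Otherwise, state the composition without an order.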